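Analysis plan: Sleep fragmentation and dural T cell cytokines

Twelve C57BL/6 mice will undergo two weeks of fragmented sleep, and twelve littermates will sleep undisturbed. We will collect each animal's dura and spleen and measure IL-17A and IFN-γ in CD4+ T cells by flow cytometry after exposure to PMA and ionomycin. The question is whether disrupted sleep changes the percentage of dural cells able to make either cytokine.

Conventional processing would dissociate the dura before stimulation, which reportedly lowers viability substantially in a tissue with few cells to spare. Our percentages would become noisier and possibly biased. We will therefore stimulate first and digest second.

Whole duras will spend 4 hours at 37°C and 5% CO₂ in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. They will then receive 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Cells will be dispersed, filtered, washed, stained for viability and surface markers, fixed, permeabilized and stained for both cytokines.

Because the evidence is an unquantified observation, a small pilot will compare the two orders on matched duras for viability, absolute live CD4+ counts and signal above an intact control given only brefeldin A.

Groups will be compared with the mouse as the unit, and every percentage will be accompanied by its cell count. Spleens will be stimulated as suspensions, so differences between organs may partly reflect processing.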